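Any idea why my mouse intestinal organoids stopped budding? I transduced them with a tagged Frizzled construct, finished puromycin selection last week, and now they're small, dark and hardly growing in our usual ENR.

My best bet is that transduction and selection depleted the stem cells, and ENR isn't enough for the survivors to recover. Small, dark organoids suggest stress or too little Wnt signaling, whereas excess Wnt gives large, clear cysts.

Replate them densely in fresh Matrigel with minimal disruption, washing away dead material. Leave out puromycin and add 50% Wnt3a conditioned medium or 3 µM CHIR99021, plus 10 µM Y-27632 for the first two or three days. Once they expand well, usually after a passage or two, return to ENR and allow about a week for buds.

The construct could also be interfering, since overexpressed or tagged Frizzled can act as a dominant negative, possibly by tying up partners that the endogenous receptors need, such as LRP5/6. A C-terminal tag can also block its PDZ-binding motif. Weak R-spondin is the other candidate, so grow parental organoids in the same ENR, ideally alongside a selected empty-vector line. If the parentals struggle, replace the R-spondin and make fresh medium. If both transduced lines struggle, blame the procedure. If only the Frizzled line fails, particularly if CHIR rescues it and Wnt3a doesn't, use weaker or inducible expression, or move the tag to just after the signal peptide.

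If nothing recovers within ten days, transduce again, keeping Wnt support throughout and starting the lowest effective puromycin dose after two or three days. Freeze some before weaning onto ENR.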